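How much can a shape prove? On a gas detector's map of a resin section, a spot may be a radioactive grain, or it may be dust or trapped air, probably causing discharges. Counting spots without following their signals through time overstates the number of grains.

In a fluorescent gel, a bright edge may be a pore wall or merely a loose droplet within the pore. Treating every edge as a wall makes pores seem too narrow. Either way, a category defined by appearance gains members that don't belong.

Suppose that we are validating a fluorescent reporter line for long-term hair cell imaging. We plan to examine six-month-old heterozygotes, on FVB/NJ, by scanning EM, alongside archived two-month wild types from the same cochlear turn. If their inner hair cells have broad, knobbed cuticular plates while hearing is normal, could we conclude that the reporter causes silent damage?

"Damaged" would here be defined by appearance, just as "grain" and "wall" were. Its false members would be normally ageing cells, and a sound reporter line might be condemned for them.

Wild-type FVB/NJ plates can enlarge and carry a small knob from about four months, so mature animals that hear well need not keep their earlier surface. Although this is known from only one colony, and its cause is not known at all, it leaves the proposed conclusion unsupported. Compare six-month non-carrier littermates at the same position and angle, recording area and knobs separately, and inspect radial sections by transmission EM. Suspect the reporter only if carriers exceed those controls, or show broken or displaced plates where the controls have a solid, even matrix.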